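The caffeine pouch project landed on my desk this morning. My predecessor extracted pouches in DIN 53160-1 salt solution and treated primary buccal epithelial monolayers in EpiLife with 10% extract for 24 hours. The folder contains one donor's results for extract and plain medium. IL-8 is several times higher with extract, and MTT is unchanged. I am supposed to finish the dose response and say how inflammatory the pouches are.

I cannot attribute that increase yet, because no cells received the salt solution alone. Having no protein does not make artificial saliva inert. Between 5 and 20%, it can raise IL-8 progressively in this kind of culture, reaching perhaps 15-fold, and MTT would not notice. That could account for everything in the folder.

My real first job is to settle recipe, percentage and model as one decision. Full-thickness tissue with mucin-and-enzyme saliva would be my preference if we can afford it. It is more lifelike, and IL-8 does not seem to rise consistently there, though IL-6 and 8-isoprostane can move. Changing only the recipe is unlikely to rescue the monolayers, since complete saliva also stimulates their IL-8.

I will put blank saliva on monolayers at 1, 2.5, 5, 10 and 20%, next to plain medium, and measure every endpoint I intend to report. Any tissues will get 20–100% apically, with buffer and air-exposed comparators. Reading supernatants neat, 1:5 and 1:25 will tell me which dilution each condition needs.

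Before looking, I will write down an acceptable range for blank divided by control, based on control scatter. The highest percentage inside it becomes my working level. I must not assume 5% will pass. If nothing does, I will switch model or extract in medium. Adjusting calcium or osmolality would be guesswork, since the mechanism is unknown.

A low working level may require more pouch per millilitre. In that case I will measure the extracted caffeine, as recovery may drop with loading.

For the dose response, I will dilute extract in blank saliva so that total saliva never changes. The pouch effect is extract divided by matched blank, reported beside absolute concentrations and the vehicle ratio.

Lastly, I need a known inflammatory stimulus to respond clearly in that vehicle, and I need more donors. The expected background is only thinly documented, so my own blanks must decide.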